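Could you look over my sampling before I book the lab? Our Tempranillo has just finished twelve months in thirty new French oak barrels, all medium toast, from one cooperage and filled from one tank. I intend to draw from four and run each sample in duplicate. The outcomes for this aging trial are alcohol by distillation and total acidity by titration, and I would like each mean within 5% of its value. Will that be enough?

Yes, go ahead with four. Barrel numbers become a difficulty when you estimate anthocyanins in aged wine by taking sulfite-resistant color away from total pigment color. Little is left after that subtraction, and the coefficient of variation (CV) among matched barrels can reach 30–50%. Your outcomes are alcohol and total acidity. Neither is a small remainder between two large readings, and both usually have CVs below 2%.

Pick the four barrels at random from all thirty, sample them at the same depth, and fill a separate, tightly capped bottle from each. Run your duplicates and average them, which leaves four values per outcome.

The 95% margin, as a percentage of the mean, is t × CV/√n. With four barrels and a CV of 2%, it is 3.18 × 2/2, or about ±3.2%. That meets your goal without more barrels or different assays.

When the results come back, put your own CVs into the same formula and report the resulting intervals beside the means.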